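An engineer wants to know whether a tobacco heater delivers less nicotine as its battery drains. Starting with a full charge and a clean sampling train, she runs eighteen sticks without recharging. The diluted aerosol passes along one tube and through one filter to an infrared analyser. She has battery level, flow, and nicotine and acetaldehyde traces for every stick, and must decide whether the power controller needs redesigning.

Most people would first regress yield on battery level, perhaps omitting the initial sticks as conditioning. But deposits accumulate as charge falls.

Let M be the nicotine held in the tube and filter, Q the total diluted flow, and C the background-corrected mass concentration at matching conditions. Treating the whole flow as sampled, conservation gives

Q × C_out = Q × C_in − dM/dt.

Integrating over one stick gives

measured yield = Q × ∫C_out dt = delivered yield − ΔM.

Growing condensate can absorb more nicotine, increasing ΔM. A plateau requires only that ΔM be constant, so it does not prove full recovery. Slow release also delays nicotine relative to acetaldehyde, which is barely retained. The best estimates therefore come from the earliest sticks, while both peaks coincide.

She should plot that delay and yield, identify the initial stable stretch, and compare battery levels using runs no longer than that, each with clean tubing and a new filter. A deficit that survives cleaning implicates the device. This sink model is plausible rather than proven, so direct pad collection should confirm her conclusion.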